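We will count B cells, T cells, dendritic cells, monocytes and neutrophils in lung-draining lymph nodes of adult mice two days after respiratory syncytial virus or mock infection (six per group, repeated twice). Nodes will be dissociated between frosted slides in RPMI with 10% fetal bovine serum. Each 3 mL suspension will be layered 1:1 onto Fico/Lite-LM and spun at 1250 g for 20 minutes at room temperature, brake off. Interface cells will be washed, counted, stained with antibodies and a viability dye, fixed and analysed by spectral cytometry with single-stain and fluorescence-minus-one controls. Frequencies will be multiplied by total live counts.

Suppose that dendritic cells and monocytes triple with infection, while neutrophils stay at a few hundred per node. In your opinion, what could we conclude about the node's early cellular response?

The mock controls and repeats support a comparison of recovered cells, but the density gradient decides which cells are recovered. Fico/Lite-LM is designed to hold mouse mononuclear cells at the interface, while denser cells, including many mature neutrophils, pass into the pellet. Only the interface is stained here, so a few hundred neutrophils could be the remnant of a much larger population.

Treating both groups alike does not rescue this comparison. The fraction that floats varies with maturity and activation, which infection can change, and counts near the floor are noisy. Multiplying by total live counts cannot restore discarded cells. Dendritic cells and monocytes mostly stay at the interface, so their relative increase is credible.

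Lymph nodes contain few red cells and rarely need a gradient. Filter and stain the whole suspension with counting beads, including Ly6G and CD11b in the panel.

We could conclude that dendritic cells and monocytes increase about threefold by day two, but we could not conclude that neutrophils are scarce or unresponsive.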